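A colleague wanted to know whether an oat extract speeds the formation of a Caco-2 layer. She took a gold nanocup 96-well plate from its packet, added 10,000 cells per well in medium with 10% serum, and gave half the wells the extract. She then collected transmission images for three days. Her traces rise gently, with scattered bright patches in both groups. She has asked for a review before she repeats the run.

I would change the surface and the seeding before judging the extract. Nanocups sense only material very near the gold, so loosely attached cells contribute little. Serum on bare gold is unlikely to give her best signal. A positively charged polyethyleneimine (PEI) film helps Caco-2 cells grip and spread, and can outperform poly-L-lysine and collagen IV too.

She should give every well, including blanks, 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Two sterile water washes then remove the toxic free polymer. After recording a cell-free baseline in each group's warm medium, she should seed 20,000 cells in 100 µL of matching medium, because 10,000 tends to give a sparse signal. She can then image every 15 minutes for 72 hours, subtract the mean cell-free background, and track area and amplitude.

Results elsewhere are mixed, so she should check the gain against bare gold. Those wells, run with and without extract, will also help show whether PEI hides a treatment effect, which remains an open question.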